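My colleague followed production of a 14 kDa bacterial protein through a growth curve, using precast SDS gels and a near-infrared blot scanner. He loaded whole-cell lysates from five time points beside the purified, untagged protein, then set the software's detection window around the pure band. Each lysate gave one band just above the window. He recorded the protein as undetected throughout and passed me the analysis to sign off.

I cannot approve this yet, because lysate can slow a small protein enough to miss a window set on pure material. Evidence for this is narrow, so test it here. Mix the standard into lysate from a deletion strain before adding sample buffer, matching growth conditions and cell equivalents. Run that beside pure standard, the time points and unspiked deletion lysate. Centre the window on the spiked band, set its width from repeats, and accept matching bands absent from the unspiked control. Future time courses should include these lanes from the outset.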